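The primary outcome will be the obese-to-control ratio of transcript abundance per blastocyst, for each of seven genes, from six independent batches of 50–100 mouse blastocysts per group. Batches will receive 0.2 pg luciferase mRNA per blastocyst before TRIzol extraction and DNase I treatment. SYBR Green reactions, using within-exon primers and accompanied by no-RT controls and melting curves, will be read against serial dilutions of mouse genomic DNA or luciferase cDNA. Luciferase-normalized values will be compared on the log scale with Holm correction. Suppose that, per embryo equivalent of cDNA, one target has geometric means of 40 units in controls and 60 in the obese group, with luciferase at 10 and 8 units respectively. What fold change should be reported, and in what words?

The spike is added in proportion to embryo number before extraction, so dividing by luciferase corrects for losses in recovery and reverse transcription while preserving a per-blastocyst measure. Controls give 40/10 = 4.0, and the obese group gives 60/8 = 7.5. Their ratio is 1.875. The uncorrected ratio of 1.5 is smaller because the obese samples yielded only 80% as much spike signal. Dividing geometric means in this way agrees with the planned log-scale analysis.

One possible concern is that genomic DNA or luciferase standards might amplify with a different efficiency from embryo cDNA. Within-exon primers produce the same amplicon from genomic DNA and cDNA, so a large mismatch is unlikely, and any constant calibration factor cancels between groups. A slope mismatch does not cancel completely, but these differences span less than one cycle in total. If samples multiplied 1.9-fold per cycle while standards doubled, in both assays, the true ratio would be about 1.8. That would barely alter the interpretation.

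Those primers could also amplify residual embryo DNA, which would have to supply a substantial share of the signal to matter. DNase treatment makes this unlikely, and the no-RT controls test it directly.

The result should be reported as approximately 1.9-fold, in words such as: “Transcript abundance per blastocyst, normalized to exogenous luciferase mRNA, was an estimated 1.9 times as high in the obese group as in controls (ratio of geometric means 1.875, about 88% higher; six batches per group).” The confidence interval and Holm-adjusted P value should accompany it, calculated from the batch-level log values, since the means alone cannot establish significance. The wording should remain per blastocyst, because the measurement does not distinguish more transcript per cell from more cells per embryo.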